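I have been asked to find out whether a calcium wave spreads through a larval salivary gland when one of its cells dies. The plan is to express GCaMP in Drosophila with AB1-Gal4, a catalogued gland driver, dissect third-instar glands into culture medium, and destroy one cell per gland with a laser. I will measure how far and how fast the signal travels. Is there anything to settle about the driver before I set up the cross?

AB1-Gal4 and ablation together make me pause, because that driver gives no surviving larvae with UAS-hid. If I needed living animals without glands, I would turn to unheated hsp70-Gal4 and verify specificity, gland loss and survival.

Here, though, Gal4 only makes a sensor. The laser does the killing, after the gland has left the larva, and no animal has to survive it. Any GCaMP in other tissues is discarded with the carcass. I just need healthy glands with a clear signal, so I will set up AB1-Gal4 with UAS-GCaMP as planned.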